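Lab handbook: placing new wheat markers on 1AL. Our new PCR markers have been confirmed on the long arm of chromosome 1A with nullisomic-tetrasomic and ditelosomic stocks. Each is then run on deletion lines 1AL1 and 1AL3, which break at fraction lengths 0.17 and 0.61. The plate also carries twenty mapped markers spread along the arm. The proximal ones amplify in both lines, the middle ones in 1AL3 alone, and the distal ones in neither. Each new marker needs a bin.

1. Look at the mapped markers first. A band misleads when supposedly deleted sequence survives in the genome, as in line 1AL6, which retains some distal markers. Here the losses are nested and both lines lack every distal control, so the ordinary rule applies.
2. Assign markers present in both lines to centromere–0.17, because both retain that region.
3. Assign markers present only in 1AL3 to 0.17–0.61, because they lie between the breaks.
4. Assign markers absent from both to 0.61–1.00, because both lack that region.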